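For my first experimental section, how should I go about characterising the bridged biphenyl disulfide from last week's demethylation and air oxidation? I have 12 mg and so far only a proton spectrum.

Get an accurate mass first, then carbon NMR, IR and a melting point if it is solid. Twelve milligrams is plenty, since you can recover the NMR sample.

The mass matters most because a proton spectrum cannot count sulfurs. A cyclic dimer, or a dibenzothiophene formed by loss of one sulfur during demethylation, would also look symmetrical and lack methyl signals. If you used hot thiolate, check the protons next to the biaryl bond in your existing spectrum. A shift beyond about 8.1 ppm hints at the planar dibenzothiophene, though substituents matter too.

- Submit about 0.1 mg for HRMS by a soft method such as APCI, scanning beyond the dimer mass. Disulfides can lose sulfur in the source, especially under EI, so look for the intact molecular ion.
- Use 8 to 10 mg in 0.5 mL of CDCl3 for carbon NMR, overnight if necessary, adding COSY and HSQC for assignments.
- Allow 1 mg each for ATR IR and melting point. The SH stretch near 2550 cm⁻¹ should be absent, although it is weak anyway.
- If the mass is ambiguous, treat a speck with sodium borohydride in THF/ethanol, acidify and run a TLC promptly. A disulfide is reduced, whereas a dibenzothiophene is unchanged.

Skip elemental analysis unless required or the sulfur count remains in doubt, and try growing X-ray crystals from the recovered sample in DCM/hexane, in the dark.

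Write up the procedure, followed by appearance, mass and yield, Rf with eluent, melting point, IR, NMR data with frequency and solvent, and calculated and found masses. If the compound is known, cite the matching literature data.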